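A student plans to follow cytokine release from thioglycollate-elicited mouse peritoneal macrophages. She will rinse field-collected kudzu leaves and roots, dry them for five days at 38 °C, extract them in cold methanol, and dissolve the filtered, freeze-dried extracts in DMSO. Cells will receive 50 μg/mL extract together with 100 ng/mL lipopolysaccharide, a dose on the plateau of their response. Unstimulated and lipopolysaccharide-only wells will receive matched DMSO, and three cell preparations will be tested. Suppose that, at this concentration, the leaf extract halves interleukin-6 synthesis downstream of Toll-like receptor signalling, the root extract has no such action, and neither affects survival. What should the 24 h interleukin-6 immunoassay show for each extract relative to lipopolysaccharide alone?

Interleukin-6 in the medium at 24 h reflects what the macrophages have made and secreted since stimulation. Unstimulated cells should release little, while 100 ng/mL lipopolysaccharide should produce a large signal. Because survival is unchanged and DMSO is matched, differences among the stimulated wells should follow differences in synthesis per cell.

Field-collected plants, especially roots, carry bacteria, so the extracts might bring some endotoxin with them. Could this raise interleukin-6 enough to mask the leaf's effect or make the root look stimulatory? That would require the cells to be able to respond to extra lipopolysaccharide, and they are already on the plateau of their response. A little more of the same stimulus will add essentially nothing. The leaf extract also acts downstream of the receptor, so it will inhibit synthesis whichever source the endotoxin comes from.

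Halving synthesis over the incubation should therefore roughly halve the amount that accumulates. Absolute concentrations may vary among the three cell preparations, so each extract is best expressed as a percentage of its own preparation's lipopolysaccharide-only control, with supernatants diluted into the range of the standard curve.

The immunoassay should show about 50% of the lipopolysaccharide-only interleukin-6 level with the leaf extract, and about 100%, unchanged within experimental variation, with the root extract.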